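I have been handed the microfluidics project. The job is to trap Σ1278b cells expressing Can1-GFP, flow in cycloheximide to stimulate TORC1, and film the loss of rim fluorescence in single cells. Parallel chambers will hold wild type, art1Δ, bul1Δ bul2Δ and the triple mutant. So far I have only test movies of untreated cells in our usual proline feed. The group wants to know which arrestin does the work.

I need to change the feed first. With proline, cycloheximide would pull Can1 inside even in the triple mutant, and filming it would not rescue the comparison. I will grow and perfuse the cells with 10 mM ammonium sulfate as sole nitrogen source, omitting arginine, lysine and histidine, which could recruit Art1. Cycloheximide still raises TORC1 activity there, and I expect the fall in rim-to-interior intensity to require Bul1/2. If we must keep proline, I will switch the stimulus to ammonium and use ypt6Δ strains so that recycling cannot hide the response.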